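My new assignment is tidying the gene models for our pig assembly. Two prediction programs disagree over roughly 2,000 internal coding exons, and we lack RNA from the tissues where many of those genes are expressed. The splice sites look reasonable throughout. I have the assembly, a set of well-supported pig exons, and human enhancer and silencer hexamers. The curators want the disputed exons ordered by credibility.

A silencer-poor candidate might just occupy a silencer-poor intron, so I need each one's departure from its own background.

Per list, I'll compute (De − Di) / max(De, Di), treating 0/0 as zero. De is the motif-covered share of the sense-strand exon, trimmed by three nucleotides at both ends. Di is that share across 100 nucleotides from each intron, past the nearest 20 upstream and 6 downstream. Silencer depletion and enhancer excess raise credibility.

The evidence is human, so I'll first check that supported pig exons separate from pig pseudo-exons.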